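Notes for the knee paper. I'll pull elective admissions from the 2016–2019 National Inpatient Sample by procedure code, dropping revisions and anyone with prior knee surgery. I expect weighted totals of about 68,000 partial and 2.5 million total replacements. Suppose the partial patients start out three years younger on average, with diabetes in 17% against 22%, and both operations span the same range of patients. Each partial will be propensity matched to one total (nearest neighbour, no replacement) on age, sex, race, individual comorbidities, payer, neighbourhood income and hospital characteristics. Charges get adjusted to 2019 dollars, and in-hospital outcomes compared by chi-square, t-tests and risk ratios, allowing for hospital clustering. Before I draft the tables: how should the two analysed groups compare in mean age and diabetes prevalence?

The analysed groups are the matched ones, so the question is whether the initial differences could survive matching. Surgeons select patients for partial replacement, and if those patients remained younger and less often diabetic, their better outcomes could be wrongly credited to the operation.

Working backwards from that failure, the likeliest cause would be a shortage of comparable total replacements, forcing nearest neighbour matching without replacement to accept poor partners. Here, the weighted totals correspond to roughly 13,600 partial and 500,000 total replacement records, since the database samples about a fifth of discharges. That provides about 37 candidates per partial patient, with both operations spanning the same range of patients. The starting gaps are also modest: roughly 0.3 standard deviations for age, assuming a standard deviation near ten years, and 0.13 for diabetes. Running out of good matches is very unlikely. Both variables are in the propensity model, so although individual pairs may differ, the group averages should balance well. Any failure would be visible in the balance table.

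What that table cannot reveal is imbalance in unrecorded features, such as the extent of arthritis or preoperative function. Such differences are plausible and limit causal claims about outcomes, but they do not prevent balance in recorded age and diabetes.

The two analysed groups should therefore be nearly identical on both measures, with mean ages probably within a few tenths of a year and diabetes at about 17% in each. The matched total replacement group will take on the partial group's profile, making it about three years younger than the full total replacement population. The tables should show characteristics before and after matching, with standardised differences expected to fall well below 0.1.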